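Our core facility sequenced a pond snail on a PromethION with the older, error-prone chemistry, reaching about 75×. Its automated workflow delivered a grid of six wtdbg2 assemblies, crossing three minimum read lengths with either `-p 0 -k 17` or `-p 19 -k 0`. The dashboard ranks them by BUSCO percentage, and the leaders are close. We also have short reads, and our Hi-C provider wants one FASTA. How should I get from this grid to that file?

Treat the grid as two families, because `-p 0 -k 17` uses plain k-mers while `-p 19 -k 0` collapses homopolymers first. The families can assemble different parts of the genome successfully, probably by finding different overlaps. Taking only the dashboard winner could cost you genes and joins.

1. Pick the best run from each family.
2. Most importantly, compare their BUSCO tables gene by gene, using matching settings. The fraction of searched genes complete only in the runner-up is roughly the most you could gain.
3. Align the pair and look for breaks that the runner-up bridges. If it offers no bridges and no genes, use the winner.
4. Otherwise, combine them in quickmerge. Make the more complete assembly the query, set `-l` near the other's N50, and start with `-ml 10000`.
5. Score the product and both inputs at equal polish. Require better completeness and contiguity, a believable size and little added duplication. This approach has had little testing, so let that check decide.
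6. Polish your choice, purge haplotigs and send it off.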